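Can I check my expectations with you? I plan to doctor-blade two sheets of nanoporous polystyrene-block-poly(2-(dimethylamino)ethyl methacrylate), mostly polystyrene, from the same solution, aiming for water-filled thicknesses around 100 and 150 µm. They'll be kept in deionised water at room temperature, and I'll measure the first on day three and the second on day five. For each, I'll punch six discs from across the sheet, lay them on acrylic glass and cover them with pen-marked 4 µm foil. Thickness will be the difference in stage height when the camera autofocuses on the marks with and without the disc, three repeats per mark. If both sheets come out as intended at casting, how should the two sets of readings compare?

Besides thickness, the sheets differ by two days in water. To erase the gap, that interval would have to shrink the thicker sheet by a third, or swell an initially thinner second sheet by half. The polystyrene matrix is glassy at room temperature and holds the structure fixed. The amine block does hydrate and respond to pH, but it mainly swells into the pores and should have settled well before day three. Further drift is probably a few percent at most. Punching mainly damages the edges, and a light foil should barely compress the discs.

The comparison with bare acrylic cancels the foil thickness, but it does not cancel any water film above or below a disc. With the foil lying flat, this might add roughly several micrometres. Both sheets have the same surface chemistry and mounting, so that offset should largely cancel between them.

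The readings should therefore cluster near 100 and 150 µm, about 50 µm apart and in a ratio near 1.5. Casting variation and focusing will add some scatter, but the two sets should be clearly distinct, and the different measurement days should not materially affect the comparison.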